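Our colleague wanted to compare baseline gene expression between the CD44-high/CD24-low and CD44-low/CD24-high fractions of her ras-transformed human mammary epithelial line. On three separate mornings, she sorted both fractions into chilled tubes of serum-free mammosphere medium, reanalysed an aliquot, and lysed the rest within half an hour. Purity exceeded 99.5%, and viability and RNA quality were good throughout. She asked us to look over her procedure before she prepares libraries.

The cells were lysed within half an hour, without ever being plated. Mammosphere medium causes trouble during adherent expansion, when stem-like cells can produce CD24-high epithelial progeny within two weeks and non-stem cells die. Had she needed to grow them, supplemented medium with 10% serum would have been the starting choice, checked by weekly staining because laboratories report mixed results. A brief stay in a cold tube allows no such outgrowth. Her reanalysis describes the cells she extracted, so she should prepare the libraries as planned.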